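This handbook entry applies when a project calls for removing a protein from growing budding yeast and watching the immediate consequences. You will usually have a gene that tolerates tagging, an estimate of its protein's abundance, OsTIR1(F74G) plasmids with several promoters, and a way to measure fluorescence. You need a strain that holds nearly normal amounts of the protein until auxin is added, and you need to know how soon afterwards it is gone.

1. Integrate OsTIR1(F74G) under the ADH1 promoter. This is the key choice, because ADH1 already makes enough receptor. The much stronger TDH3 (GPD) promoter brings no gain and can cause both more loss before treatment and more leftover target afterwards. Weak RNR1 is slightly slower but reasonable unless the target is highly abundant.

2. Attach mIAA7 or AID* and a fluorescent tag. The degron must face the cytosol or nucleoplasm to be reached. Expect untreated levels to shift by roughly 10% with mIAA7 and 20% with AID*, against 35% with mAID.

3. Give growing cells 0.5 µM adamantyl-auxin. Sample at 0, 15, 30, 60, 90 and 120 minutes, since most loss comes early. Up to 5 µM may help slightly with very abundant targets.

4. Record the signal F(t), untagged background B and a tagged, receptor-free control N. Calculate basal loss as 1 − (F(0) − B)/(N − B) and fraction remaining as (F(t) − B)/(F(0) − B). Normalising only to time zero hides earlier loss.

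5. Interpret the curve by abundance. At the 80th to 90th percentile, even membrane proteins can drop about 90% in 30 minutes and over 95% in 60, so investigate plateaus above 10%. The top 5% may need two hours or more. The very most abundant may lose only 10–50%, probably through continued synthesis, and extra receptor will not fix that.

6. If depletion is poor, compare RNR1 and ADH1 before adding receptor or localisation signals, since supply is seldom the problem. Keep the promoter leaving least target at your assay time with tolerable basal loss.

7. If basal loss is intolerable, induce the receptor through GEM-GAL with 800 nM estradiol. Pre-induce briefly, because adding it with auxin costs about an hour, while overnight induction causes more basal loss than ADH1.

These figures rest on a few abundant, C-terminally tagged proteins in W303. Repeat the promoter comparison for scarce targets, other conditions or other organisms.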